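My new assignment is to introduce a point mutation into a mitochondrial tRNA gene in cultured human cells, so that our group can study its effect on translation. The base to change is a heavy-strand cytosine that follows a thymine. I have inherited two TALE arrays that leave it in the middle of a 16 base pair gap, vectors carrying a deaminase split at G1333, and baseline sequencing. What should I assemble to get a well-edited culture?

Most people would first put the C-terminal half on the TALE that recognizes the strand to be edited, and that was my instinct too. But this split tends to edit the other strand, probably because of how the reunited enzyme faces the helix. I could lose much of my editing that way.

My cytosine is on the heavy strand, so I will fuse G1333-C to the light-strand TALE and G1333-N to the heavy-strand TALE. I am borrowing a rule established in a single mouse cell line, so I will also make the swapped pair and compare sorted cells by sequencing a week after transfection.

Mutations elsewhere could muddy our translation measurements. I will therefore sequence the whole mitochondrial genome, average the cytosine-to-thymine frequency outside my target, and divide by the untreated average. If that comes out well above one, I will turn expression down with a hammerhead ribozyme just upstream of the polyadenylation signal, a T2A link between the monomers, or both. That can bring stray edits to about background. Afterwards I will check that enough of the tRNA edit remains.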